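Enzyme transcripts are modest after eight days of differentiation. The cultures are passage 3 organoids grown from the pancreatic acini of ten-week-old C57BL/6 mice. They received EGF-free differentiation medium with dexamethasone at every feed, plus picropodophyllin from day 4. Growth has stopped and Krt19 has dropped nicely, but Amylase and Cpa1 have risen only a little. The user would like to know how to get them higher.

The customary recipe keeps dexamethasone until harvest and uses picropodophyllin as a finishing agent, which exposes the cells to both just when they hold maturation back. These drugs are early triggers. Beyond day 4, dexamethasone depresses Amylase and Cpa1, and picropodophyllin depresses at least Amylase. Ductal and proliferation markers decline even with the drugs present, making the culture look more successful than it is.

Restart with another early-passage plate. Include 10 µM dexamethasone and 0.2 µM picropodophyllin together in the day 0 and day 2 feeds. At the day 4 and day 6 feeds, aspirate everything and add differentiation medium containing neither. Collect on day 8.

To confirm the diagnosis, return each drug separately to spare wells for days 4–8. For each enzyme gene, take ΔCt as target minus reference Ct and calculate 2^(ΔCt with drug returned − ΔCt with both withdrawn). A value reproducibly above 1 means withdrawal helps. Even with correct timing, expect expression to remain below that of fresh acini.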